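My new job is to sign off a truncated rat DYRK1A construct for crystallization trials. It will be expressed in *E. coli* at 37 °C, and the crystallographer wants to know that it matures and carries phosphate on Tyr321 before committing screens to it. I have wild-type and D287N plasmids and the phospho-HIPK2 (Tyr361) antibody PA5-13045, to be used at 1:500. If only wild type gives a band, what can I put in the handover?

I am really being asked two things. My two lanes can answer the one about maturation, since any tyrosine autophosphorylation shows that the kinase once folded into an active form.

They cannot answer the one about Tyr321. D287N is kinase-dead and loses all its autophosphorylation, so it would be blank whichever site the antibody bound. Under my very conditions, this antibody still detects Y321F, which cannot take a phosphate at position 321. DYRK1A does phosphorylate that tyrosine, but my band would not be the evidence for it.

Before naming the residue from a blot, I would need equal amounts of wild type, D287N and Y321F from our bacteria, side by side. Y321F signal above D287N, which I expect, means treating the antibody as not site-specific. Nor could I subtract that lane to get a Tyr321 figure, because the mutation might redirect phosphorylation and create signal that wild type lacks.

Given a band in wild type alone, I will hand the construct over as "matures in bacteria, as shown by tyrosine autophosphorylation".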